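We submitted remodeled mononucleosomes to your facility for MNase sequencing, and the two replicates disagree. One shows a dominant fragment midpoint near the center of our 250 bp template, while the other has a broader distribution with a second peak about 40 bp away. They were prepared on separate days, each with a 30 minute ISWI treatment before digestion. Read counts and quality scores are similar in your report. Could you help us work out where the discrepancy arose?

My best bet is that remodeling went less far in the broader sample, leaving some nucleosomes at or near their starting position. An end-positioned nucleosome on 250 bp has its midpoint about 50 bp from the center, so your second peak is in a plausible place. Similar read counts and quality make a sequencing fault unlikely, though they say little about digestion.

The quickest check uses your existing paired-end reads. Plot fragment length against midpoint for each sample, then compare midpoints using only 140 to 155 bp fragments. That should help separate these causes:

1. Remodeling differed between days. The second peak will persist in full-length cores and lie at or near the starting position. Use fresh ATP and a fresh enzyme aliquot, match the enzyme to nucleosome ratio, and choose a time on the plateau of a 0, 10, 30, 60 and 90 minute native gel series.
2. MNase digestion differed. The length distributions will disagree, and filtering should bring the profiles closer. Shifting a midpoint by 40 bp takes about 80 bp gained or lost on one side, so the odd lengths should be obvious. Titrate MNase in twofold steps, stop with excess EGTA or EDTA, and choose digests dominated by 147 bp DNA.
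3. The starting nucleosomes differed. This matters most if you used separate assemblies. Check both inputs on a native gel for extra positions or hexasomes, which protect roughly 110 bp, and purify or reassemble if needed.

If the second peak survives filtering but is on the opposite side from the start, check the reference orientation first. If that is right, the nucleosomes may have moved past the center, making the broader sample the more advanced one.

For the repeat, use one nucleosome batch, include a no-ATP control, and stop remodeling with apyrase so sliding cannot continue during digestion. Save an undigested aliquot for a native gel. If the profiles still disagree, restriction site accessibility will check positions independently of MNase.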